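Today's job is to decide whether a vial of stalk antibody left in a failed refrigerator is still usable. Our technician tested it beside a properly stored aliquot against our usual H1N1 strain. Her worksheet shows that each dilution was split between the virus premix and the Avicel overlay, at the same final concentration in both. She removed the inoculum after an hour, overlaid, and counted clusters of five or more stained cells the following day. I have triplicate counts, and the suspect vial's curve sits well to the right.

My first reading is that the vial has lost activity. Before accepting that, I should ask whether the assay could make good antibody look poor. With stalk antibodies and multicellular foci, that happens when antibody leaves with the inoculum and is never replaced. Infections that get through then spread freely, and the EC50 can rise by something like an order of magnitude.

The worksheet settles it, though. Every dilution went into the overlay at full strength, for both samples. Antibody was there while the foci developed, and the same size cutoff applied to both. A timing comparison would add nothing to this decision.

So I'll do a standard relative potency calculation. I'll convert counts to 100 × (1 − treated foci / untreated foci), fit each sample against log concentration, and check that the curves are reasonably parallel. The reference EC50 divided by the suspect EC50 gives the fraction of potency remaining. If that falls below our acceptance limit, allowing for replicate scatter, I'll record a real loss and replace the vial.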